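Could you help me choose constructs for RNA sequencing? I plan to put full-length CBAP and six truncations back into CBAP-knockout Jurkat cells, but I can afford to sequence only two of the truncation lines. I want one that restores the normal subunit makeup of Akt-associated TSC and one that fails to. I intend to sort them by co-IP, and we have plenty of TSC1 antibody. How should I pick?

Base your choice on pan-Akt pulldowns. Removing CBAP from Jurkat cells increases the TSC1 recovered with Akt, but pulling on TSC1, TSC2 or TBC1D7 shows no difference. Your TSC1 bait could therefore make a useless construct look like a rescue.

Precipitate total Akt from each line, including parental and empty-vector cells, with an IgG control. Probe for Akt, TSC2 and TSC1, then calculate TSC1/TSC2. Among lines that express their construct and keep TSC2/Akt steady, sequence one whose ratio returns to the parental value and one whose ratio stays as high as empty vector.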